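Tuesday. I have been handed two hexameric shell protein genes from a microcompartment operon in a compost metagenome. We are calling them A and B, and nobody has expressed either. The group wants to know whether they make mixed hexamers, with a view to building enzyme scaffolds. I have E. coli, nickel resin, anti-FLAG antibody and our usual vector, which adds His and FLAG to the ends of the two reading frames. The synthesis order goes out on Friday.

If I order only the usual construct and see nothing, I won't know whether to blame the proteins or the tags. Synechocystis CcmK4 is my warning. It seems to get clipped when tagged C-terminally, and same-end tags understate its association with CcmK3. That pair needs N-terminal His on CcmK4 and C-terminal FLAG on CcmK3. But the evidence is qualitative, and CcmK1 and CcmK2 do fine with two C-terminal tags, so I can't simply copy either layout.

First I'll express each protein alone, tagged at either end, and look for insolubility and extra bands. If B is insoluble, it stays in, since A might rescue it.

The deciding experiment is co-expression. With His on A and FLAG on B, I need N/N, N/C, C/N and C/C side by side. I also need His-tagged A with FLAG-tagged A, to show me how strong efficient mixing looks.

I'll check bait recovery in every eluate before believing any blank. The arrangement with plenty of intact A and the strongest FLAG band becomes the parent, and no scaffold variants get ordered until then.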